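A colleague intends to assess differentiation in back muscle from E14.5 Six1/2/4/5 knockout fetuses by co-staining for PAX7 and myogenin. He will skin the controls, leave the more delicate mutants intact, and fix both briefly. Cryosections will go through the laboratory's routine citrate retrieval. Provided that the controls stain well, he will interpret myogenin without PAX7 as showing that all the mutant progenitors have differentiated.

The weak point is treating control staining as proof that mutant progenitors would be visible. These cells do differentiate prematurely and are greatly depleted by E14.5, but some remain. In mutants fixed with skin on, citrate can miss PAX7+ cells that show up after cold acetone. The observation is still anecdotal, yet ignoring it could turn partial loss into apparently complete differentiation.

He should first skin both genotypes and fix them identically, using 4% paraformaldehyde for 15 minutes at room temperature. Whether the staining difficulty persists after skinning is an open question, so he should then run neighboring sections through citrate alone, acetone alone and both. For acetone, slides spend 10 minutes at −20°C and 10 minutes air-drying before the block of 0.5% Triton and 5% horse serum. Each condition needs a no-primary control and a check that myogenin still stains.

If acetone contributes additional specific PAX7+ nuclei, the better acetone condition should be used to score both genotypes. Equal performance favors keeping citrate. The plan should go forward with these changes, and he should conclude that no progenitors remain only if a second, independent progenitor marker also finds none.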